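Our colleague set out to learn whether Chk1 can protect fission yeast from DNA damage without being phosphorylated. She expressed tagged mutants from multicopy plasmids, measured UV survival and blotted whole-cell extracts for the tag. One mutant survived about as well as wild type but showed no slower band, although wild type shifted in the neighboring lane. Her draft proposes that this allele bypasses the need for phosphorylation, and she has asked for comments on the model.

The bypass model depends on the mutant being unphosphorylated, which this blot cannot establish. Extra gene copies reduce the fraction of Chk1 that shifts, and the mutation could take it out of sight while wild type remains visible. Good survival strengthens that suspicion, because weak phosphorylation can accompany normal resistance.

She should immunoprecipitate the tagged protein from 10 mg of extract, protected with phosphatase inhibitors, and split the eluate for phospho-S345 and anti-tag blots. The experiment needs irradiated and untreated mutant, wild type, S345A and empty vector.

A repeatable UV-induced phospho-band, however slight, would remove the basis for her model. If none appears, she may report "no detectable S345 phosphorylation," as long as recovery is similar to wild type, wild type responds and both negative controls are empty. Even then, other sites are untested and the assay's sensitivity is poorly characterized, so she should check it with dilutions of the wild-type sample.

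She should also retest survival with the allele integrated, since a mutant that works in many copies can fail in one.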